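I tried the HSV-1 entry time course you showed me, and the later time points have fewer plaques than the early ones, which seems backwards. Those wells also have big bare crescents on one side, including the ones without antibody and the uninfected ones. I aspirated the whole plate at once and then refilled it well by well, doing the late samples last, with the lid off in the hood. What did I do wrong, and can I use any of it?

The monolayers almost certainly dried out. Hood airflow dries aspirated wells within minutes, starting on the side where the film is thinnest, and your late samples waited longest. Crescents in uninfected and antibody-free wells rule out the virus and antibody, and fewer surviving cells means fewer plaques.

I wouldn't use this run for kinetics, because the damage tracks with time point. Correcting for the bare area won't fix that, as the remaining cells were stressed too. Intact early wells can still guide your inoculum, and show whether the stop worked at time zero.

For the repeat:

1. Aspirate only two or three wells at a time and refill within about 15 seconds, with the pipette already loaded.
2. Keep the plate flat and covered between steps, and leave a thin film after washes.
3. Add liquid gently down the wall and keep the aspirator off the cells, since a direct jet can also strip a patch.
4. Use a separate plate for each time point if you can, each with its own no-antibody control, and rock every 10 to 15 minutes during binding.

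Practise first on a spare uninfected plate and stain it with crystal violet. If crescents persist despite quick refills, check that the shelf is level, the inoculum covers the well and the cells were even before you started.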